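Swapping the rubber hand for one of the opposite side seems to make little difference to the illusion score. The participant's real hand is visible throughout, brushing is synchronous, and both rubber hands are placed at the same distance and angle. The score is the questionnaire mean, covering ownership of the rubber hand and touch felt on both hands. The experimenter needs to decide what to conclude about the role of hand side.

The touch questions may be flattening the score. People can go on feeling both brushes with a wrong-sided hand even as their sense of owning it weakens.

Return to the individual answers and rebuild the score from side-neutral ownership questions only. Run a paired t-test between the two hands, labelling it exploratory if it was unplanned. Then plot the touch differences separately, since their insensitivity to side is not firmly established. If ownership falls while touch stays high, the control is working. If ownership shows no clear fall either, examine its confidence interval before concluding that side is irrelevant.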